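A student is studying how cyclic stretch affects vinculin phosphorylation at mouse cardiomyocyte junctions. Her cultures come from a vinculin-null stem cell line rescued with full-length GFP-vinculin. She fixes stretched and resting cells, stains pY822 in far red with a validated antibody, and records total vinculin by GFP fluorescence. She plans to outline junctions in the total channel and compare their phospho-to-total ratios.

1. Total vinculin is read from GFP here, so which molecules does that channel report?

It reports all pools, because every vinculin molecule carries the tag and no antibody has to bind.

2. When would a total channel mislead her?

It misleads when it misses the modified protein, as V9131 and V4505 miss cytoplasmic pY822 puncta in fixed developing mouse heart. Her readout has no epitope to hide.

3. How should she proceed?

She should outline junctions as planned, subtract background, divide mean pY822 by mean GFP, and compare these relative values between conditions.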